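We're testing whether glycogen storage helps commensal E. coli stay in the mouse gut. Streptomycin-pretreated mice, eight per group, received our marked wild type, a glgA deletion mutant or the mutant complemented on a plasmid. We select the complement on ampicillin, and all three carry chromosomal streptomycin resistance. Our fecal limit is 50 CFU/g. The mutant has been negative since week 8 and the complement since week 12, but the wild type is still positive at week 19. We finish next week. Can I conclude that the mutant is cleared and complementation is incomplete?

Both conclusions need a necropsy first. Two or three months of negative feces can conceal gut loads of 10 to 100 times the fecal limit, and a complement that has stopped shedding may resemble the wild type internally. Evidence across strains is thin, so test yours.

1. Take final pellets from all 24 mice, then collect proximal small intestine, ileum, cecum and colon contents into separate tubes, avoiding carryover. Including the negative mice is essential.
2. Weigh, homogenize, dilute and plate on your fecal media. Also plate the complement group on streptomycin alone, because ampicillin misses cells that lost the plasmid.
3. Compute CFU/g as colonies × dilution factor × suspension volume ÷ (plated volume × grams sampled). One colony defines each sample's limit.
4. Check isolates from fecal-negative mice by PCR. Confirmed cases are carriage without detectable shedding.
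5. Report loads and positive fractions per segment, comparing loads by Kruskal–Wallis and Dunn's tests. The mutant's defect may be regional.

Evaluate complementation separately for shedding, load and distribution, remembering that a nonsignificant difference does not prove full rescue.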